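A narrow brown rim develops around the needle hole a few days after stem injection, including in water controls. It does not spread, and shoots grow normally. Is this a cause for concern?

This sounds like normal wound healing. Cells damaged by the needle release phenolics that oxidize and turn brown, and their neighbors seal the hole with a thin corky layer. Its appearance in the water controls points to the puncture itself, and a stable rim with normal shoot growth gives you no reason to change the method.

Keep using the finest practical needle, inject slowly, and give every plant the same number of punctures so that wounding is equal across treatments. If you later sample stem tissue, take it away from the hole and at the same position in all groups, because wounding alters local chemistry and gene expression.

I would only look again if the browning lengthens, the tissue softens or oozes, or the shoot above wilts. A photograph of a typical rim beside a ruler makes any such change easy to spot.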